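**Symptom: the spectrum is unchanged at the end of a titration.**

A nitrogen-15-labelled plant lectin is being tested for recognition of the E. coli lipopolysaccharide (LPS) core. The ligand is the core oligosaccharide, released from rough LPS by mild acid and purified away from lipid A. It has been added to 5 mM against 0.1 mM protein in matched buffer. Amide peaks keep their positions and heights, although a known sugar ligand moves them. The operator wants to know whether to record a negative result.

A hasty verdict of "false negative, repeat with smooth LPS" would discard a sound result. That retest is needed with intact rough LPS, whose acyl chains make it so poorly soluble that little may reach the protein. Here, lipid A has been removed. The remaining sugar dissolves freely, so the amount added reflects the amount available. At 5 mM, even a site with a Kd of 5 mM would be about half occupied. Record no detectable binding to this oligosaccharide under these conditions, and limit the conclusion to the fragment tested.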